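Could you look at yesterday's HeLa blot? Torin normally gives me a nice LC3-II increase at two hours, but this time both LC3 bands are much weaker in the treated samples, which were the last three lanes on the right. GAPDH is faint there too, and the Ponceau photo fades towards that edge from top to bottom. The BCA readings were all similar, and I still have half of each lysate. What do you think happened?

My best bet from your description is uneven transfer along the right edge. Ponceau, GAPDH and both LC3 bands fading together means less protein reached that part of the membrane, so this blot cannot tell you whether Torin worked.

1. Poor contact is likeliest, from tired sponges, a misaligned stack or a drying edge. A fade that ignores lane boundaries, or a faint ladder on that side, supports this. Use fully wetted membrane and pads, roll the stack flat and check that the cassette closes snugly.
2. Underloading is possible despite similar BCA readings, through leaking wells or a dilution error. It usually changes abruptly between lanes. Recheck your volumes and prepare fresh loading samples.

If you kept the gel, Coomassie stain it. More protein remaining on the right points to transfer.

There is no need to repeat the treatment yet. Rerun 15 to 20 µg of each saved lysate, alternating vehicle and Torin in the central lanes with a ladder on each side, and check Ponceau before blocking. Do it soon, as LC3 dislikes repeated thawing. If the same samples remain weak in their new positions, repeat the BCA and make fresh lysates if they look degraded. I would not try to rescue yesterday's blot by normalizing to the faint GAPDH.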